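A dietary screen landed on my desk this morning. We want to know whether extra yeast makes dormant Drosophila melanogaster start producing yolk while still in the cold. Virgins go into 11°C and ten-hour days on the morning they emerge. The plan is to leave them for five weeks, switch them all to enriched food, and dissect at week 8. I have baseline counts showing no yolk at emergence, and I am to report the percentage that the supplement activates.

The feeding period coincides with the time when arrest weakens unaided. Even on ordinary food, I should expect yolk in roughly half the females at 1–2 weeks, few near three, and about half again by 6–9. I could easily credit yeast with that rebound.

Those estimates come from one laboratory, so I will first dissect unsupplemented females at weeks 0, 1, 2, 3, 4, 6 and 9, scoring stage 8 onward. Then I will start supplementation at our strain's minimum and measure its effect against unsupplemented siblings dissected on the same days.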